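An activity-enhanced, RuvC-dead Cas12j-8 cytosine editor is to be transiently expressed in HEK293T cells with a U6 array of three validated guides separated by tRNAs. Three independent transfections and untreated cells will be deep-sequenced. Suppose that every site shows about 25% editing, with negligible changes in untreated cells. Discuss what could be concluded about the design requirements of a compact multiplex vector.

Model answer: Sequencing error cannot explain the signal, since it would also appear in untreated cells.

The weakness is that a compensating part is present in every edited sample. When a defect is known from purified components, success in cells is readily credited to the workaround, although the cells might have managed without it.

Here, knowing that Cas12j requires RuvC for array processing in vitro invites the conclusion that tRNAs rescued editing. The result shows only that this construct works, and calling its tRNAs essential would burden later vectors with about 140 extra bases. In fact, limited evidence shows that this editor uses plain three-spacer arrays in HEK293T cells about as well as single guides, with editing reportedly surviving removal of a 3′ HDV ribozyme. How the guides become functional is unknown.

The design should therefore start from U6, three repeat-spacer units and a terminator. This should be compared with individual guides and their mixture at constant editor and total guide DNA. Processing elements merit a trial only if the bare array trails the mixture by more than replicate variation.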